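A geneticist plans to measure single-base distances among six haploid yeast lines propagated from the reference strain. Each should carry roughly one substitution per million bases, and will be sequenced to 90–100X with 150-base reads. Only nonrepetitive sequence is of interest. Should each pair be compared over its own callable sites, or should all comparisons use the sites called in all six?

A common site set involves discarding data, which causes bias if the target is especially likely to be discarded. Rinsing salt from soil minerals, for example, carries off some of the carbon awaiting measurement. Among many diverse genomes of uneven depth, a completeness rule similarly removes variation, because divergent reads map poorly and thinly covered sites then fail. Such collections need genomes selected by depth, with missing calls tolerated.

These lines, however, are deeply sequenced and almost identical to the reference. A read spanning a substitution will nearly always carry just that one true difference, and will map readily in unique sequence. Dozens of such reads will support the call, so changed sites pass essentially as often as unchanged ones. Use the sites called in all six, which gives every comparison the same denominator.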